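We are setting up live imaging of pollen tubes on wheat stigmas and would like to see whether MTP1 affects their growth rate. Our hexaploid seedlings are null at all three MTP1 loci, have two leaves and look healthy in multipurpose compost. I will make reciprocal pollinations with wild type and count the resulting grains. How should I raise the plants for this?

Failed pollinations in these mutants arise when zinc, normally trapped in stem nodes, floods the flowers. Unamended compost supplies enough to sterilise both sexes, so your crosses would mostly measure zinc injury. Even soil half as rich leaves selfed ears empty. Wash the roots free of compost now and shift both genotypes to an equal sand and perlite mix. Feed thrice weekly to maturity, keeping zinc at 0.005 µM in an otherwise complete solution. This remedy is not widely tested, so confirm that pollen stains black with iodine before imaging.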